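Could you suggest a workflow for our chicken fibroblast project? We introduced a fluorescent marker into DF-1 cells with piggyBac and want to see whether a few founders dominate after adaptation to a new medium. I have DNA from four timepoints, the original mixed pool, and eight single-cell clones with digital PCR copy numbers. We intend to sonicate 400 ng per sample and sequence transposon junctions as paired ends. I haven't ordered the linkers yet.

The natural first choice is BLAT at 95% identity followed by counting shear lengths, but either can hide a dominant founder. All reads from one insertion share a flank, so a local difference from the chicken reference can eliminate them together. Lengths are also limited in number, and a clone making up three quarters of a culture may read nearer half, even after correction. I would proceed as follows.

1. Order linkers with a unique molecular identifier (UMI) made of two random six-base blocks around a fixed anchor. Reject anchor mismatches, and record the UMI before trimming.
2. Align pairs with BWA-MEM, applying no whole-read identity cutoff.
3. Require an exact match for the first three genomic bases after the transposon and at least 60 aligned bases. Keep repeat-overlapping reads only at high mapping quality, setting the threshold from your controls.
4. List ambiguous hits separately, because clustering them can create large false sites.
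5. Merge positions within about seven bases, checking that wider windows barely change the site count.
6. Divide each site's distinct UMIs by the sum over all sites. Calculate read and fragment fractions too. A leading site whose fragment fraction falls well below the other two suggests saturation. For small clones, fragments may do as well or better.
7. Sequence all eight clones. One with k copies should give k major sites near 1/k. Inspect each, because a good average can conceal a dropout.
8. Dilute a single-copy clone into the original pool across 0–100%, including 50% and 75%. Choose the settings with the lowest mean squared error and keep them for every timepoint.

If you must use BLAT, compare 95%, 80% and no cutoff, relax its internal identity threshold too, and inspect sites whose abundance jumps. No setting is always best. The evidence comes from a single cell line, so let your controls show what applies to yours.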